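How far can I trust a number away from home? I've been reading that the transporter ABCA1 handles much of the cholesterol that macrophages release into human serum. Expect that share with mouse serum and you overshoot severalfold, possibly because it holds less of the transporter's preferred acceptor.

Fluorescent redox sensors offer another case. Attaching an enzyme can shift the potential at which half the sensor is oxidized, perhaps through strain, so the unattached sensor's value makes cells seem too oxidizing. Each number describes its source more narrowly than its users suppose.

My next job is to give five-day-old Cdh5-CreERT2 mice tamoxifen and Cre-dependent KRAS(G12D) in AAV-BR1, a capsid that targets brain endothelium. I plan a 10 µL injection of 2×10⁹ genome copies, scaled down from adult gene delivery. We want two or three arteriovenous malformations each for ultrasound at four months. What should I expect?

My dose is borrowed too, and will lean toward its origin. Adult delivery is my human serum, or my unattached sensor. It demands widespread transduction, while I need a few founding events in possibly more susceptible vessels. I suspect crowded brains and deaths before imaging.

With AAV-PHP.V1 at this age, even 1×10⁹ copies gives nearly sixty lesions, while 3×10⁷ gives about two and allows adulthood. Those figures rest on limited evidence, and adopting them for BR1 would be another borrowing. I'll pilot 1×10⁷, 3×10⁷ and 1×10⁸, extending upward if brains are empty, and let whole-brain lesion counts and four-month survival choose my dose.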